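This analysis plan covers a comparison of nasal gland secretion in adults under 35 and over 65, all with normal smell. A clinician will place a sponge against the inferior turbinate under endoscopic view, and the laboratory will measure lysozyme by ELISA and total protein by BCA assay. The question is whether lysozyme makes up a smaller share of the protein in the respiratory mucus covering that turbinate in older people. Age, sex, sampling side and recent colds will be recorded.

Collect directly from the inferior turbinate by sponge, as proposed, using the same site and contact time in everyone. This surface is accessible and bears the mucus that the question concerns.

Sponge sampling can mislead when the goal is to measure Bowman's gland secretions relative to total protein. Those glands lie in patchy olfactory mucosa deep in the cleft, where even a carefully placed sponge probably takes up mostly respiratory mucus. A small head-down saline lavage is the better default for that purpose. Here respiratory mucus is the intended material, so the sponge is appropriate.

The work will proceed as follows.

1. Leave each sponge in place for ten minutes. Keep the sponge material, its size and any anesthetic use the same in both groups.
2. Recover the fluid by cold centrifugation, record its volume, freeze it promptly and store it at −80°C.
3. Exclude visibly bloody samples before revealing group labels, because blood adds protein to the denominator.
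4. Run a dilution series to find the working range of each assay. Pass a known lysozyme standard through an unused sponge to check recovery.
5. Measure lysozyme and total protein in duplicate, with both age groups represented on every plate.
6. Divide lysozyme in µg/mL by total protein in mg/mL to obtain ng of lysozyme per µg of protein.
7. Regress the logarithm of that ratio on age group, adjusting for sex and recent colds, with one value per participant.
8. Report the ratio of geometric means for older versus younger adults and its 95% confidence interval. Show both raw concentrations as well, so that readers can see which drives any difference.

An interval lying wholly below one will support a lower lysozyme share in the turbinate mucus of older adults.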